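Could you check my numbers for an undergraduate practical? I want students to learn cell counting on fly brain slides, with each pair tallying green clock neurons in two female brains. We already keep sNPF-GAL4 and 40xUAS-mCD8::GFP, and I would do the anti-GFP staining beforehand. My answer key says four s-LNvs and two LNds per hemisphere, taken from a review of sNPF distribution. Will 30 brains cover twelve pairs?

Your key describes the peptide, but your slides will show driver activity. sNPF-GAL4 rarely labels these neurons detectably, even with that stained reporter. Expect about zero in females and under 0.5 of each class per hemisphere in males, so most students would have nothing to count.

Those estimates rest on limited evidence from one line. Pilot each sex, identifying cells with PDF and Timeless around ZT20 before scoring GFP. Bright mushroom bodies confirm that staining worked. If positives are scarce, teach s-LNv counting with PDF-GAL4, and write the key from your own slides.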